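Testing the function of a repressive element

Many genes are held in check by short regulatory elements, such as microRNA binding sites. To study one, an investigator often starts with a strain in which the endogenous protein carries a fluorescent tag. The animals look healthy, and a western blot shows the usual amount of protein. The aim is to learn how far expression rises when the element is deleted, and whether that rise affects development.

Make the identical deletion in tagged and untagged animals, keeping both parents as controls. Measure expression in the tagged pair, but draw phenotypic conclusions from the untagged pair. Healthy appearance shows only that the fusion suffices for ordinary development, and a blot reports only abundance. A slightly weakened fusion can therefore accumulate without reaching the activity that causes defects. Score all four lines together, since similar derepression with milder defects in tagged animals points to tag interference. How often this happens is unknown, so check it for your own protein.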